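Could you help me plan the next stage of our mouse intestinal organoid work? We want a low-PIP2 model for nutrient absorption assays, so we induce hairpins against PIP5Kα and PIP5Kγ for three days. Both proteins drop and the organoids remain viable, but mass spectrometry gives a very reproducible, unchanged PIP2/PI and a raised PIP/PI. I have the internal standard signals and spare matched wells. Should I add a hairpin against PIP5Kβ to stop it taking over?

Hold off on the third hairpin, because you may already have lowered PIP2. Losing α and γ together can reduce PI while cells stay viable. If PI and PIP2 each fell by a sixth, their ratio would stay put, and unchanged PIP would look 20% higher. Support for this PI effect is limited and may not extend to organoids, but you can check it.

Start by dividing PI by its own standard and nothing else. Compare induced and uninduced wells seeded identically from the same preparation. Dissociate and count your spare wells, since smaller organoids would also yield less PI. Put a confidence interval on the change. If it excludes a fall big enough to alter your conclusion, keep your ratios and benefit from their precision.

If PI has shifted, stop treating either ratio as an amount. Express each lipid against its standard, which handles recovery, and against cell number, which handles input. Be wary of total protein, because residual matrix contributes to it.

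Next, find out what those values can resolve. Take the coefficient of variation (CV) from your controls and choose the fractional loss d that matters. You need around 16 × (CV/d)² replicates per group for 80% power, so a CV of 30% and a loss of 20% would call for 36. Changing to a loading-control protein or another phospholipid may not rescue you. If the data are too scattered, call the PIP2 result undetermined.

At that point, move to a pan-PIP5K inhibitor for about 30 minutes. Run the dose series in the organoids themselves, since cells can need micromolar concentrations, a thousand or more times what purified enzyme needs. Measure PI again, especially near the solubility limit. Repeat with a second compound, bearing in mind that close relatives may share off-target effects.

Return to β, beginning with a blot, only if PIP2 per cell proves to be maintained under your hairpins.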